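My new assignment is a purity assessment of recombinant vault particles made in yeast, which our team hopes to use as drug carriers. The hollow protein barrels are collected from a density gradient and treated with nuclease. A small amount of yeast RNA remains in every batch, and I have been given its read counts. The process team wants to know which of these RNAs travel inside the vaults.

Cells contain RNA that can survive both gradient purification and nuclease with no protein shell around it. When the particles themselves are nearly empty, that material can account for most of a library. My read counts therefore cannot yet assign anything to vaults.

I need the same yeast carrying an empty plasmid, harvested at the same cell number and purified beside the producer. I will aim for three independent pairs. The essential move is to sample the control gradient exactly where vaults would sit and give that fraction every subsequent treatment.

Then I can divide each RNA's normalized vault count by its control count and test the difference in edgeR. Well-detected RNAs with a ratio of eight or more and adjusted p under 0.01 become candidates. Equal-volume RT-qPCR will show whether amounts differ too, and digesting both fractions before and after disruption will test enclosure.

Support for this approach comes from limited work on viral capsids, so I should not assume how much background yeast leaves. My control yields will tell me.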